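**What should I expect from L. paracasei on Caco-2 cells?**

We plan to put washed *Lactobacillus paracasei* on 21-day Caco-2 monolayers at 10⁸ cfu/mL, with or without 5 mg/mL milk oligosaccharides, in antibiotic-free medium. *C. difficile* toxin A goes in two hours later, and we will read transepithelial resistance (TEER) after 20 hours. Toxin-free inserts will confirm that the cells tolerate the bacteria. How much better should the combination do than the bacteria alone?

**Best answer**

People usually ask whether culture antibiotics will kill the probiotic, but your medium has none.

I would look at the fact that one ingredient can multiply, and has all night to do it. When a partner helps an organism grow, the advantage shows only while there is room to grow. Start with a crowd, and helped and unhelped cultures can finish at much the same density.

Your sugars are the helper, and 10⁸ is already about where such cultures end up. With *L. rhamnosus* on T84 cells, joint protection disappears above 10⁷ cfu/mL. The lost growth advantage may be part of the reason, though growth alone doesn't guarantee protection. For your pairing this is only a suspicion, but I would expect little benefit, and you could wrongly decide that the two don't cooperate.

To settle it, centre the experiment on 10⁵ cfu/mL and run tenfold steps from 10³ to 10⁸, with and without oligosaccharides, all under toxin. Include sugar-only and toxin-only inserts. Take the inoculum where combined protection most exceeds the sum of the separate effects, and confirm it in a fresh run.

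Don't let the tolerance inserts choose for you, because overdosed monolayers can hold their resistance until toxin arrives. Don't discard a dose for turning the medium yellow, either, since protective cultures can reach pH 5.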